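An early sign overstates success when more must go right afterwards. I met this twice in today's reading. Hydra lacking head and foot switch on Wnt genes when a body wound is held open. Some strains then grow extra heads, but the AEP strain doesn't, despite activating the genes, possibly because its body inhibits head formation more strongly.

Similarly, algae kept long in darkness can retain a healthy fluorescence ratio with no measurable photosynthetic electron transport. The ratio reports potential, and never tests sustained work under light. Both markers stop short of the demanding step.

Now for my own job.

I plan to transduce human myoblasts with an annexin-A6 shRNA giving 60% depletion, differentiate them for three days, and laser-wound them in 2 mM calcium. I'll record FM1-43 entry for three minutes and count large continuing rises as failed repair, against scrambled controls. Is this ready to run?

My recording also ends before the outcome is settled, so later failures would pass unseen. The trace is my Wnt signal or fluorescence ratio, and survival is my finished head. I could underrate the need for annexin-A6.

Partial knockdown can leave about half the traces ambiguous, probably because cells retain different amounts of protein. Other labs' findings are mixed, so I'll check traces against fate. I'll number targets on gridded glass and count those missing an hour after wounding, confirming that unwounded neighbours remain. Since depleted myoblasts may not fuse, I'll also move transduction to eight hours after differentiation begins.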